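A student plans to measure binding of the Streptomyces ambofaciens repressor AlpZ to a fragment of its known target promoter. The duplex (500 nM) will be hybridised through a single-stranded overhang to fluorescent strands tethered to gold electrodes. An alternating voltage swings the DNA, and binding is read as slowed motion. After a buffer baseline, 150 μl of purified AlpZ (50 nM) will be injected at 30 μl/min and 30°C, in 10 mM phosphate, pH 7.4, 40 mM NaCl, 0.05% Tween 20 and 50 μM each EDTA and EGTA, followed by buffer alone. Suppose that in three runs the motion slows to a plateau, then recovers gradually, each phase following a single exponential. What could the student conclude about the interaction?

The main alternative I would consider is that AlpZ sticks to the DNA backbone, dye or electrode, since any added drag could slow the swing, and 40 mM NaCl favours electrostatic binding. To explain your trace, though, that sticking would have to give substantial occupancy at only 50 nM protein and persist well into the wash. Nonspecific DNA binding by repressors of this kind is usually much weaker and exchanges quickly. Surface adsorption tends to give drift, several phases or incomplete recovery, and Tween helps suppress it. With a known target and reproducible, reversible single exponentials, binding to the operator is much the likelier explanation. A scrambled duplex would be needed to measure how selective that binding is.

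Transport limitation or rebinding could also make the rates look slower than they are. That would require the DNA to capture protein about as fast as flow delivers or removes it. These layers are sparse so that the strands can swing, and your curves give no sign of a large distortion. The 500 nM duplex is only the loading concentration, so it does not imply depletion of the 50 nM protein.

The student can reasonably conclude that AlpZ binds the promoter fragment reversibly, with kinetics consistent with a simple one-step interaction. The buffer phase gives koff, and the five-minute injection gives kobs, so kon = (kobs − koff)/(50 nM) and KD = koff/kon. If association is clearly faster than recovery, KD is in the nanomolar range or below. These should be reported as apparent constants for this low-salt buffer at 30°C, stating whether 50 nM refers to monomer or dimer. The plateau marks equilibrium at that concentration and does not by itself establish saturation or stoichiometry.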